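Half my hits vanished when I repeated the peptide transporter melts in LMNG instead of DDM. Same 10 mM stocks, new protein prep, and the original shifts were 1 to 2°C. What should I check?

My best bet is that the lost hits were marginal. Shifts of 1 to 2°C are close to typical variation, and LMNG often stabilises transporters enough to shrink a weak ligand's effect. Compare each shift with the scatter of your buffer controls, and check that the LMNG transition is still clean.

Since the prep changed too, the quickest test is to melt the new prep in both detergents on the same day. Use a known ligand, such as Ala-Ala if yours takes it, two surviving hits and several lost ones, in triplicate at 1, 3 and 10 mM final, or as high as your stocks allow. LMNG exchanges out slowly, so use material saved before the exchange, or purify a little in DDM.

If the hits return in DDM and grow with concentration, the detergent is responsible. Nonspecific stabilisation can also grow with concentration and may or may not matter in this family, so try them on a transporter with unrelated substrates in the same buffer. If that doesn't shift, I'd screen in DDM. If the known ligand weakens in both, suspect the prep. Check its gel filtration profile and match the lipid, salt and detergent concentrations to the original.

If only the lost hits fail in both, they were probably noise or the stocks have changed. Remake a few and measure the final pH, since peptide salts can shift it and these transporters are pH sensitive.

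Settle any that matter by competition against uptake of a known substrate in liposomes or cells.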